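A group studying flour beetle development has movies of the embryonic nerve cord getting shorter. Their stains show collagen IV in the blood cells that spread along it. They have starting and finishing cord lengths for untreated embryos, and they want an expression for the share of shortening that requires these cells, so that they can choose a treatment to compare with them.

The usual choice is to stop the cells migrating, but stalled cells can keep secreting collagen in the wrong place. In Drosophila, this accompanies gut herniation, cord distortion and a stronger block than cell absence causes.

Define shortening as S = (initial length − final length)/initial length. Let B be the shortening possible without blood cells and H the amount they add, so that S(control) = B + H. The desired share is H/(B + H).

Stalling removes H and may subtract a further amount D through damage, leaving B − D. Therefore:

1 − S(stalled)/S(control) = (H + D)/(B + H).

This is too large whenever D is positive, and these two groups cannot separate D from H. Eliminating the cells leaves B, giving:

1 − S(eliminated)/S(control) = H/(B + H).

The group should therefore prevent the cells from forming or kill them early, verify absence throughout the embryo, and compare matched ages, treating damaged specimens separately. H includes all the cells' functions. The fly evidence is limited, so whether D matters in beetles needs checking by running both treatments together.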